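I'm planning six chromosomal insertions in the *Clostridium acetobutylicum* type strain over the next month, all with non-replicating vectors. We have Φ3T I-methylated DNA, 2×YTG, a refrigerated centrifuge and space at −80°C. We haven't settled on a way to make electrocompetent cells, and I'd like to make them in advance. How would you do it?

Your colonies require both uptake and a rare second event, so the state of the recipients matters a great deal. Cultures left to grow dense provide more cells, but those cells may be harder to get DNA into. With integration so infrequent, the customary harvest near OD600 1 could leave you with bare plates and doubts about six sound constructs.

Harvest at OD600 0.2–0.25, and compensate with about five times more culture. Each 320 mL supplies two or three pulses, so grow about a litre. Spin at 5,000 × g for 10 minutes at 4°C, and wash twice in ice-cold anaerobic 270 mM sucrose with 10 mM sodium phosphate, pH 7.4. Resuspend in 1/200 of the culture volume, add DMSO to 10% and freeze aliquots at −80°C. Thaw on ice for 20 minutes, pulse with at least 10 µg and recover for four hours or more. Expect only 10–20 integrants even from good cells.

The benefit of young cells is unexplained and varies between labs, and the reported eight-week storage life needs confirming. Test a fresh aliquot and a thawed one with a methylated replicating plasmid, looking for efficiencies far above 10³ per microgram.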